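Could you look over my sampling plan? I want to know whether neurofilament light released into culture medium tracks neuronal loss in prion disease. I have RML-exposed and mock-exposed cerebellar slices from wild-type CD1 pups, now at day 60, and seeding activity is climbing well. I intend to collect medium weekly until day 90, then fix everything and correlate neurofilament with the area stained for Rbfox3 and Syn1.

Keep collecting until day 168, which healthy slices can reach, and fix most of them on days 140 and 168. These cultures can progress about as slowly as infected mice. Prion load plateaus near week eleven, while measurable neuron and synapse loss follows some two months later. Stopping on day 90 would probably leave your marker with no loss to track. The evidence for this timing is thin and subtler damage may come sooner, so bank the early medium and verify loss against age-matched mocks before interpreting any correlation.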